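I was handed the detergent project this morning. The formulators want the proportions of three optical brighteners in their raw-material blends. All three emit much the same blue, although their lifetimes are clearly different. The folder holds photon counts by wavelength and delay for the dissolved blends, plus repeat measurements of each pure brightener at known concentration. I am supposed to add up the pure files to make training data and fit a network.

What will the network actually learn? If I just divide each file by its largest count, it will probably use the small differences in blue, since those move whole decays up and down. Real blends could stray from my sums by a similar amount. I might lose a minor brightener entirely and never see trouble in a synthetic test.

I want the lifetimes doing the work, so each wavelength's decay gets divided by its own peak. That would blow up noise in the spectral wings. I'll find where replicate lifetime fits turn erratic and drop those channels everywhere.

Order matters here. I'll remove background, trim from the peak, divide references by concentration, and sum them over the full composition range. Masking and rescaling come afterward, or I'd erase the brightness differences that make my labels true. Measured blends get that same mask and rescaling.

I must confirm that solvent and exposure matched. There isn't much evidence behind this approach yet, so I'll make up several known blends and run both scalings before quoting any accuracy.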